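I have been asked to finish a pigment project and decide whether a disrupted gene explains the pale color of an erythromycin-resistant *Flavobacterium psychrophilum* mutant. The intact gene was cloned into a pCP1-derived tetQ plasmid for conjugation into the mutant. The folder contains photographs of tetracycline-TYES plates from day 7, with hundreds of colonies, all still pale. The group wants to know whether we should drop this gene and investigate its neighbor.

I can't call this failed complementation without knowing that the gene arrived. A week on tetracycline can produce this many recipient colonies with no plasmid involved, and those would naturally stay pale.

I'll rebuild the construct with aac(6′)-aph(2″) replacing the tetQ coding region, then select with 10 µg/mL gentamicin, which suits erythromycin-resistant mutants. I expect transconjugants after 3–4 days and nothing from a parallel, plasmid-free donor mating. That control matters because the supporting evidence is narrow. I'll judge color only in restreaked clones from which I can extract the plasmid.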